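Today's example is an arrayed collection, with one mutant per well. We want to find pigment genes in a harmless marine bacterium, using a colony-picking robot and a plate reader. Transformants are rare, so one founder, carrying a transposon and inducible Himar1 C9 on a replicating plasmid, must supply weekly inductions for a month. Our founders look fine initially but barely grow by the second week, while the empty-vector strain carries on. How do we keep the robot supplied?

You might make a fresh founder every week, but that repeats your hardest step. Whether mutants end up in wells or in a pool, their parent has to keep the donor intact until induction. A little stray transposase can wreck that donor or hit an essential gene. Suppose this costs five percent of cells per generation. After sixty generations you have 0.95 to the sixtieth power, about a twentieth of the expected yield.

So we look for the most active enzyme that lasts the month. Start with E137K alone, which retains about two fifths of C9's activity in E. coli, and put a riboswitch behind the inducible promoter. Inducing extra cells is cheap.

Passage it with antibiotic for a month beside empty vector and plasmids carrying each component alone. If only the full system dwindles, weaken the enzyme or its translation further. Do run that check, because this remedy rests on few hosts and an inferred mechanism. Finally, try the inducers singly and together, and compare chromosomal junctions with and without induction before picking.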